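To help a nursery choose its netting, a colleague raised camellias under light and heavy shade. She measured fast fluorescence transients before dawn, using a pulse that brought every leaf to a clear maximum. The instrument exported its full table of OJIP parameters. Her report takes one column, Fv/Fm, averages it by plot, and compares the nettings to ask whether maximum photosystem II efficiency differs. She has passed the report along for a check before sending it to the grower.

The only quantity being compared is Fv/Fm, which comes from the two ends of the fluorescence rise. The initial slope never enters her analysis.

That matters because shade can change the transfer of excitation among photosystem II units. Greater connectivity flattens the first few hundred microseconds of the transient, so fluxes per reaction centre calculated from that slope come out too low. Had she compared ABS/RC, TR/RC, ET/RC or DI/RC, she would have needed to estimate each trace's curvature C, multiply by 1 + C, and test both versions. That adjustment leaves Fv/Fm untouched, so it has nothing to contribute to this report.

Her routine analysis is the right one. Measuring before dawn provides dark adaptation, and the pulse reached the maximum. She should retain Fv/Fm = (Fm − F0)/Fm, with minimum fluorescence F0 defined the same way for every leaf, and keep plots as the replicates. The report can go to the grower with the difference between nettings and its confidence interval.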